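A detector recognises a small feature of its target, and versions without that feature can vanish from the results.

Neuroscientists meet this with IB4, a sugar-binding protein used to stain the brain's immune cells. In mixed rat cultures it highlights the round ones, while branched ones can fade into the background, leaving the census short.

Fly researchers meet it with an antibody against the protein Mmp1. Although listed as binding a region common to the protein's forms, it overlooks one, probably because it actually grips an adjacent, variable segment.

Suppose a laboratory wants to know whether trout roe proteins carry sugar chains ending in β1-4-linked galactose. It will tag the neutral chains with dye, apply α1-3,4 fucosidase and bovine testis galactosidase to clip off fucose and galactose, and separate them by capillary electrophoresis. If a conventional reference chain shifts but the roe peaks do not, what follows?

Again, success with one form is being extended to all, although recognition may not carry over. The reference is the easily stained round cell, and the enzyme's advertised range is the antibody's listing. The roe could be wrongly declared free of this galactose.

Zebrafish eggs show how. Their chains can end in galactose linked β1-4 to galactose, a cap that resists this galactosidase and shelters the nearby fucose from the other enzyme. For trout this is a suspicion, but it means stillness cannot establish absence.

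The laboratory should weigh the chains by mass spectrometry, looking for galactose-sized units beyond three core mannoses and one galactose per branch. Fragmentation should locate any extras, and authentic standards can establish their linkage. Until then, the verdict is "resistant, unresolved".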